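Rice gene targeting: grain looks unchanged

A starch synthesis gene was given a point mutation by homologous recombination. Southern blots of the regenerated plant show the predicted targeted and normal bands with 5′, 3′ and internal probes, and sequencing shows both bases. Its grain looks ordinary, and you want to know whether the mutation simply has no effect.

First exclude a retained normal copy. Targeting can create a tandem duplication extending past the diagnostic restriction sites, and its normal band hides under the band from the untargeted chromosome.

Measure the targeted exon and a reference gene by quantitative PCR on leaf DNA. Divide the plant's target/reference ratio by that of wild type, then multiply by two. Two copies support replacement, and three indicate an extra one. Alternatively, self the plant and blot its progeny. Homozygotes lacking the normal band exclude a retained copy. Interpret the grain only after one check passes.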